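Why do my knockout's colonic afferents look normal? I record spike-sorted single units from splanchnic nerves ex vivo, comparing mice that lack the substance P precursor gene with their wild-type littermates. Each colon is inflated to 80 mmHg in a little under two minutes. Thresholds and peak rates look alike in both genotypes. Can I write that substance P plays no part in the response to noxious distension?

A quick ramp to 80 mmHg is the customary noxious stimulus, but it produces no detectable substance P contribution even in normal tissue. Your genotypes could match simply because the wild types barely use the peptide during that test.

Instead, bathe the tissue in atropine and nifedipine (10 µM each) and infuse at 1 mL/h. Obtain two stable responses to 40 mmHg, then distend once to 120 mmHg, aiming for about 10 minutes. For each unit, divide firing above rest by its peak increase on the second mild ramp and multiply by 100. Units that barely respond at 40 mmHg give unstable ratios, so report those separately in spikes per second. Average within each mouse, compare areas under the pressure-response curves, and check that compliance matches.

Under sustained high pressure, about a third of the overall response can depend on substance P. That estimate rests on sparse pharmacological evidence, and knockouts may compensate. Treat some wild-type colons with the NK1 antagonist aprepitant (10 µM) after their mild ramps. Only if it lowers firing does an unchanged knockout response become informative.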